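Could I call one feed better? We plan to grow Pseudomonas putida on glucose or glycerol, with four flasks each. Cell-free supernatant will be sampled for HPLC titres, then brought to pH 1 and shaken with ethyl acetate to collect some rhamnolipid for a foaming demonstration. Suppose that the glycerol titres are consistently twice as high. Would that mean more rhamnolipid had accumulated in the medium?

Best answer: Your workflow includes a separation in which only one layer is kept. Such steps can distort a comparison, because material stranded in the rejected portion is scored as absent. With rhamnolipids at pH 1, a heavy layer forms between water and solvent, probably protein that traps product. Nearly everything can leave the water while much less reaches the ethyl acetate. That is why people who quantify extracts aim for about pH 3 in minimal medium and check organic recovery.

However, this error needs a separation between the supernatant and the measurement, and you have none. Your HPLC samples come out before any acid or solvent goes in. Compare the four titres from each feed as usual, and if glycerol gives twice as much, report that it doubled the concentration in the medium.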